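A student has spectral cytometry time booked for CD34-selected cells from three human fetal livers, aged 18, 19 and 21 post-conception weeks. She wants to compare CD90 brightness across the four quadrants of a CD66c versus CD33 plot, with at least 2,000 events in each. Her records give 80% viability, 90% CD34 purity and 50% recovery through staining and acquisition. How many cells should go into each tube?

Begin with N cells. A fraction v are alive, a fraction p of those carry CD34, and a fraction r reach the data file. If a quadrant holds a fraction f of live CD34+ cells, its expected count is E = N × v × p × r × f. Therefore:

N = E / (f × v × p × r).

The smallest f determines the requirement. Marrow experience suggests that CD66c marks a thin granulocyte-committed tail and that negative cells will be plentiful. In second-trimester liver, however, both CD66c and CD33 are widespread on CD34+ cells, and either may label a majority.

Call their positive fractions a and b, and their double-positive fraction d. The double-negative fraction is 1 − a − b + d, which cannot exceed the smaller of 1 − a and 1 − b. Broad staining can thus make it the scarcest quadrant. Because the markers may be correlated, d need not equal ab, and the quadrants must be counted directly.

The available evidence is qualitative and supplies no reference frequencies, so obtain f from a pilot:

1. Block Fc receptors and stain CD66c and CD33 in separate channels, with a viability dye, CD34, CD38, CD45RA, CD90 and CD49f. Run adult blood mononuclear cells for intensity comparison.
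2. Place thresholds using fluorescence-minus-one controls on fetal cells. Calling the main peak negative could manufacture the expected small tail. If staining seems doubtful, check titration, unmixing and another clone.
3. Apply asinh(x/cofactor), keeping background in one peak. Embed equal numbers of live singlets per sample in one UMAP, and check that fetal clusters contain several donors.
4. Overlay both markers on the CD34+CD38−CD45RA− region, particularly its CD90+CD49f+ cells. Confirm on each donor's ordinary plots, recording intensity and percentage. Positivity alone does not establish commitment.
5. Insert the lowest quadrant frequency into the formula.

If that frequency were 0.04, she would need 2,000 / (0.04 × 0.8 × 0.9 × 0.5), or about 139,000 cells per tube.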